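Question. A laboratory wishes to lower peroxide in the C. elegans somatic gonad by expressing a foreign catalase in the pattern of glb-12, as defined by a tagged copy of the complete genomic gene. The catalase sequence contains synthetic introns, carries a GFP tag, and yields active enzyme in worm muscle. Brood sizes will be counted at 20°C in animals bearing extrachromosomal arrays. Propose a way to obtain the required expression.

Model answer. One might fear that the tag inactivates the enzyme, but its activity in muscle answers that. The harder matter is deciding how much of a gene to borrow when its pattern is known only from the whole. Such a reporter shows that the necessary signals lie somewhere in the locus. It does not place them upstream, and any that are internal will be absent from a construct built from the flanks alone.

This is known to matter for glb-12. Its flanks give somatic gonad expression only in the presence of its own introns, which probably carry tissue-specific elements that synthetic introns lack. A conventional fusion would leave the tissue without useful catalase, and unchanged broods might then be taken to mean that peroxide there is unimportant.

The laboratory should make a linear PCR product with the tagged catalase between the two flanks, and co-inject the native introns as short, purified PCR fragments. Three suffice, spanning the first intron, the second and third together, and the fourth. All should go in, since the responsible intron is unknown. Use 2–6 ng/µL of each, 25 ng/µL of the enzyme construct and 2.5 ng/µL of myo-2p::mCherry. Before counting broods, look for GFP in the somatic gonad itself in at least ten animals from several lines, using the genomic reporter and lines lacking the fragments for comparison.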